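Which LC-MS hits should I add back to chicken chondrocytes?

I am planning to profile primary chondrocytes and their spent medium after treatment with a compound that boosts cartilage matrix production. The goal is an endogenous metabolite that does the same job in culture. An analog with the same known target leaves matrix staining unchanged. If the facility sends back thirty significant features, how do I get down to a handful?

Best answer: Give that analog its own treatment group, because it tells you which changes accompany treatment without accompanying extra matrix.

Don't simply take the biggest increases. In cultured human preadipocytes, a metabolite can decline within drug-treated cells, increase in the medium, and reproduce the drug's effect when supplied. That evidence comes from another cell type, but for your chondrocytes, assume a declining metabolite is a candidate until you have tested it.

Collect cells and medium at baseline and after 24 hours with vehicle, compound or analog, using six biological replicates. Control the false discovery rate, then drop medium ingredients and changes caused by medium alone. Prioritize whatever the compound shifts in either direction and the analog does not (Tukey test, p < 0.05).

Ask the facility for the raw medium files and extract each candidate's peak yourself, since intensity thresholds throw away weak but real signals. Then titrate the compound-specific metabolites first, decreases included, scoring matrix staining against vehicle and your compound and measuring viability at every dose.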